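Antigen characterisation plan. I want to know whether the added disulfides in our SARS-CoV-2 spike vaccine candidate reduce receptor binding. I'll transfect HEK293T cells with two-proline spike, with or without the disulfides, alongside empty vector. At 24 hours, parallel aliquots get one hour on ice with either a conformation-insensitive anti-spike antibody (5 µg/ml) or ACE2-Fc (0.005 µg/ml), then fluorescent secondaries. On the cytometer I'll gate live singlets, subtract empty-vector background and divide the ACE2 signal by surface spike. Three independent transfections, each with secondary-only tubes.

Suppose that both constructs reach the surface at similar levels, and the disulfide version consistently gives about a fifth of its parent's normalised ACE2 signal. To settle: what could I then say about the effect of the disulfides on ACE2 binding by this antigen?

The first thing I'd consider is whether the two prolines could themselves favour the receptor-binding domains' down position and suppress ACE2 binding. Both constructs carry them, so they would spoil the comparison only if they pushed the parent's signal close to background. Two-proline spike still samples the up position and binds ACE2 well, and a reproducible fivefold difference implies that you have signal to lose.

The low ACE2-Fc concentration also deserves a thought. At roughly 20 to 25 pM, binding may not reach equilibrium in an hour on ice, and strongly expressing cells could deplete the ligand. With similar cell numbers and surface expression, however, depletion would affect the better binder more, narrowing the gap. Staying below saturation also helps, since excess ACE2 could conceal weaker binding.

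You could therefore say that the added disulfides reduce ACE2-Fc binding to cell-surface two-proline spike by about 80% under these conditions, and that lower surface expression does not explain it. That fits with the receptor-binding domains being less accessible, although the assay does not distinguish this from a change to the binding site itself. Report it as fivefold less binding at 0.005 µg/ml, since one concentration of a bivalent probe does not give a fold change in affinity.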